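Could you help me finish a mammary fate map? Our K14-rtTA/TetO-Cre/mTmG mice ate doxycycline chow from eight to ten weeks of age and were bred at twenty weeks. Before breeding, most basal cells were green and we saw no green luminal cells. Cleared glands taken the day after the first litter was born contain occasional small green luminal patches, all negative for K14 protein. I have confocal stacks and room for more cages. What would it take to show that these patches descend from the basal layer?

First find out how many patches appear without induction. This driver can leak in luminal cells during pregnancy even when virgin labeling is strictly basal, and that is the leading explanation for your patches. A long washout does not prevent it. Negative K14 staining does not exclude it, because a brief burst of Cre leaves GFP on permanently.

1. Set up the control that matters most. Breed females carrying all three transgenes that have never had doxycycline, and collect them the day after their first delivery. Virgins and Cre-negative mice cannot substitute. The evidence for leak is thin and its mechanism is unknown, so you need your own colony's rate.

2. Image both groups identically. For each mouse, count luminal clones per epithelial volume, and record their sizes and the fraction of luminal cells that are green.

3. Calculate the excess as the induced mean minus the never-induced mean, with a confidence interval using mice as replicates. Without a clear excess, you have no evidence of basal origin. Even an excess might descend from rare luminal cells labeled while the mice ate the chow.

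4. Look beside each clone for green basal cells. Finding none favors recombination within the luminal lineage. Finding some tells you little, as most of your basal layer is green.

5. If an excess remains, run the reciprocal trace. Label luminal cells almost completely, for example with K8-rtTA, and give that driver its own never-induced control. Compare labeled fractions before and after pregnancy, scoring ducts and alveoli separately. Expect stability in normal glands. A fall supports basal input only after you exclude expansion of luminal cells that escaped labeling.

Real conversion can occur, for instance after transplantation or luminal ablation. Until your control is scored, however, write that the patches probably reflect doxycycline-independent recombination during pregnancy and do not establish basal descent.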